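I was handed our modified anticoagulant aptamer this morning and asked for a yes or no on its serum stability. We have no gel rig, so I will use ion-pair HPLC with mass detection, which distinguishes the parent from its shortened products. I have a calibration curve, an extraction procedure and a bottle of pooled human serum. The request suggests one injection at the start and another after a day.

What would those two injections tell me? They would describe this molecule in this bottle. Half-lives of heavily modified aptamers can vary by more than a factor of ten among human sera, enough for even an approved oligonucleotide to land on either side of a one-day limit. A better detector cannot fix that.

First I need at least three independent human sera, unmixed and never heat-inactivated. I will add serum from our intended animal species and interpret it separately.

Next I need a comparator that has worked in patients. I will order the pegaptanib oligonucleotide without PEG, since ours has none, and match the end protection if I can. Running it first will show me which serum is most aggressive, and I will freeze aliquots of that one.

Then both molecules go into every serum in parallel at 37 °C, at equal concentrations and serum fractions. My zero sample gets quenched before the aptamer goes in. I will stop the others at 5, 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours, shifting times until several surround each half-life.

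I will normalize parent peak areas to time zero, fit exp(−kt) and compute 0.693/k. Wherever over half survives to the end, I can only give a lower bound. Each serum gets its own ratio of our half-life to the comparator's. If neither decays, I need a more aggressive serum.

My answer is yes if we at least tie in aggressive serum, last long enough for anticoagulation in ordinary sera, and retain target binding. A repeatable loss means redesign, and I should not count on PEG to rescue it.

Neither the schedule nor this rule is well validated, so a narrow margin calls for fresh incubations. I must also explain that pegaptanib is given into the eye. Beating it does not establish systemic suitability, and circulation time needs measuring in vivo.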